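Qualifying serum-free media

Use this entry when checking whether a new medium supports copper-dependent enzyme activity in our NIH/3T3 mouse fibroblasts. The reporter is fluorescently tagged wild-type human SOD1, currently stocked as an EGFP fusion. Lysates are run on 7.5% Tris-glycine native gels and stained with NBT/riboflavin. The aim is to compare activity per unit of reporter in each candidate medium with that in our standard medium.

1. Make SOD1-tdTomato for this assay, leaving EGFP for microscopy and denaturing blots. Mouse SOD1 migrates too near the EGFP fusion on these gels, so host activity could conceal a poorly functioning reporter.
2. Test separation with untransfected fibroblasts and inactive G85R-tdTomato, because the qualitative evidence from one cell line may not transfer. Adjust gel percentage or run length until neither clears at reporter positions.
3. Pool cells six hours after transfection and replate into the media, so that all begin equally transfected. Give an extra well 0.5 µM CuATSM as a positive control for copper delivery.
4. Prepare native lysates at about 48 hours and run them at 4°C to preserve activity. Load within both signals' linear ranges, since saturation distorts ratios.
5. Scan fluorescence and then stain the same gel, so that both measurements describe the same bands.
6. Divide background-subtracted reporter clearing by its fluorescence, omitting the host band and keeping species consistent. Normalize to standard medium on that gel, because staining varies between runs.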